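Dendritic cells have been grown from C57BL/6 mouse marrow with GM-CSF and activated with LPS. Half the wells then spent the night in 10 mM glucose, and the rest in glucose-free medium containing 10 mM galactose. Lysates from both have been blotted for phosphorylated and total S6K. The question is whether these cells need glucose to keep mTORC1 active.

Work backward from the band. Phosphorylated S6K reports mTORC1, which AMPK inhibits when energy runs short. ATP supply is roughly glycolytic ATP plus respiratory ATP.

After LPS, nitric oxide suppresses the second term, so lowering glucose cuts the main remaining supply. In galactose, however, nitric oxide production stops and the second term grows. AMPK stays off, and the band persists even though mTORC1 is sensitive to glucose shortage.

The test must therefore omit replacement sugar. Compare 10, 2, 1 and 0 mM glucose, looking for pS6K to fall as the AMPK readout pACC rises.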